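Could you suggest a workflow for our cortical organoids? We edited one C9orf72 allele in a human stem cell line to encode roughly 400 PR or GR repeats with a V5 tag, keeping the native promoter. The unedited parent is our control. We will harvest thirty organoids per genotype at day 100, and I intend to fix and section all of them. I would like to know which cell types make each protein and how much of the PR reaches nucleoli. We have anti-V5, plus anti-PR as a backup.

Please freeze part of every batch unfixed. Long polyPR made from a native promoter can be invisible in sections even when polyGR with the same tag stains well. Your backup may fail too, because it also needs enough exposed epitope in fixed material. This rests on limited mouse evidence, and the following comparison will tell you whether it holds in organoids.

1. Measure the edited transcripts by RT-qPCR. Put one primer across an upstream exon junction and the other in V5, so that you avoid both the repeat and the unedited allele. Subtract the housekeeping Ct from the target Ct, subtract the GR line's mean ΔCt, and report 2^(−ΔΔCt).

2. Homogenize frozen organoids in RIPA containing 2% SDS. Sonicate, spin for 20 minutes at 13,000g at room temperature, and collect the supernatant.

3. Run an electrochemiluminescence sandwich immunoassay for each repeat. This is your deciding test for protein. The parent line sets background, and the opposite repeat line reveals cross-reactivity. You cannot compare PR and GR amounts without calibrating the two antibody pairs.

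4. Try both stains on a few sections, alongside parental sections. Use GR organoids to control for V5 and, if you can obtain it, tissue with known PR aggregates to control for anti-PR.

5. Score cell types and nucleoli only where staining exceeds the parental background. The nucleolar expectation comes mainly from short, overexpressed constructs, so it is no reason to accept faint nuclear haze.

If the PR lysate is positive and the sections are blank, present the images with the RNA and immunoassay data, and describe the protein as expressed but not localized. Keep studying those organoids, without assuming that PR occupies the same cells as GR. No staining fix has been established, so limit the material you spend looking for one. If the lysate is negative as well, examine assay sensitivity and confirm that the repeat is intact.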